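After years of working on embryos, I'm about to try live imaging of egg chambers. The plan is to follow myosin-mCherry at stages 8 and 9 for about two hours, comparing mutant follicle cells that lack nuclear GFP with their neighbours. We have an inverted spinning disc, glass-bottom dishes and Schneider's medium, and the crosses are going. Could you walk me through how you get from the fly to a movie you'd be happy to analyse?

Egg chambers are much less forgiving than embryos, so most of your success will come from the medium and a gentle dissection.

1. Feed young females wet yeast for two days at 25°C, with males present. For heat-shock clones, induce three to five days before imaging.

2. Supplement Schneider's with 15% fetal bovine serum, 0.2 mg/ml insulin and 0.6x penicillin/streptomycin. Adjust to pH 6.9 to 7.0, and use it at room temperature. Dissolve the insulin in acidified water and add it that day.

3. Dissect in this medium. Grip the germarium end and slowly draw ovarioles out of their muscle sheath, which would otherwise twitch. Remove older chambers with needles without touching those you want, aiming to finish within 15 minutes.

4. Move a few ovarioles by the germarium end into 100 to 200 µl on the glass, or finish dissecting there. Avoid pipetting them, because damaged cells can lose nuclear GFP and pass for healthy mutant clones. Add damp tissue around the edge, cover and let them settle. If they drift, try poly-D-lysine coating or a fibrin clot. Avoid squashing them.

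5. Choose undamaged chambers with mutant and GFP-positive cells side by side near the glass. Take a two-colour stack deep enough to include the nuclei, since an out-of-plane nucleus can look GFP-negative. Look for a brighter twin spot nearby, ignoring the naturally bright polar and stalk cells, and distrust patches with residual GFP or dimmed adjacent nurse cells.

6. Use a 40x or 60x objective, ideally water or silicone immersion. For basal myosin, whose pulses last roughly five to seven minutes, start with seven slices 0.7 µm apart every 30 to 60 seconds, at low power and 100 to 300 ms. Apical myosin needs shorter movies at 5 to 10 second intervals. Record only mCherry, then repeat GFP at the end.

7. Keep movies in which control cells continue pulsing and the epithelium stays intact. Border cell migration is a useful stage 9 health check. If activity fades, compare an unilluminated chamber to separate light damage from culture problems.

Practise on the myosin stock while the crosses develop, and on nuclear GFP flies that cannot form clones, to see whether your handling creates GFP-negative patches. Then aim for about ten chambers over three sessions, treating each as one paired comparison.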